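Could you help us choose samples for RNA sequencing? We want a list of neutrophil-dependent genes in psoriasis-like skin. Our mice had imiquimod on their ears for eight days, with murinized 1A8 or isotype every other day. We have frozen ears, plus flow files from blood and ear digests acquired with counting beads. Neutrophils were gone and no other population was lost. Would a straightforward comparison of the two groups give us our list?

"No other population was lost" leaves open whether one grew. Murinized 1A8 can clear neutrophils while increasing monocytes in blood and inflamed skin. Their transcripts could create false hits and replace inflammatory transcripts lost with the neutrophils.

Before paying for libraries, reopen the flow files. Within live CD45+ CD11b+ cells, gate monocytes as CD115-positive in blood and Ly6C-high in ear. Recheck neutrophils without the masked Ly6G marker. Use the beads to obtain cells per microliter and per ear, since percentages climb whenever neutrophils vanish. Then calculate depleted-to-isotype ratios with confidence intervals. Evidence on the size of the increase is sparse, so your own counts must decide.

If monocyte intervals are narrow and near one, sequence as planned. If monocytes rose, generate another cohort with rat 1A8 and its own inflamed isotype group. It depletes less efficiently, so confirm both substantial neutrophil loss in the ear and unchanged monocytes. Build your list from genes that respond alike under both regimens. Genes responding only to murinized antibody remain unresolved, reflecting either deeper depletion or added monocytes.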